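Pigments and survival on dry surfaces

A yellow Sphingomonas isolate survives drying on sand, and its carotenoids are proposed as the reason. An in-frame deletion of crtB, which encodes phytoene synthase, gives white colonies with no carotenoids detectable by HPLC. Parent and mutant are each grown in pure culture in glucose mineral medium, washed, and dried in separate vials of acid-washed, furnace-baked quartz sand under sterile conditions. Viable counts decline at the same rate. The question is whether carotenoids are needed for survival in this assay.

Each strain is alone on clean quartz after growth in a defined medium. Nothing in its history or surroundings can supply a carotenoid intermediate, so the early deletion can be read at face value.

That matters because deleting the first enzyme of a pathway leaves the later enzymes in place. In natural soil, on a host or in a mixed community, a mutant may take up an intermediate and finish a product that it cannot make in culture. An unchanged phenotype is then inconclusive, and a downstream deletion and a feeding test are needed. Here there is no host, neighbor or organic substrate to act as a donor, and the separate vials keep the parent from feeding the mutant. Those extra experiments are unnecessary.

Complete the usual analysis as follows.

1. Confirm the deletion by sequencing, and check that the cells used for drying came from cultures at the same growth stage.
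2. Use independently grown cultures as replicates. Several plates from one vial count as a single observation.
3. Divide each viable count by the count recovered from sand before drying, and take the base-ten logarithm. This corrects for differences in inoculum.
4. Estimate the difference in log survival between mutant and parent, with a confidence interval. Check that the assay caused enough death for a protective effect to show and that counts stayed above the detection limit.
5. Compare the interval with the smallest loss of survival that would matter biologically. If it excludes such a loss, accept the negative result. If it is too wide, add independent cultures.

Given adequate precision, report that carotenoids are dispensable for surviving desiccation under these conditions. State the humidity, temperature and lighting, since a pigment that is unnecessary in a dim incubator may still be useful in sunlight.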